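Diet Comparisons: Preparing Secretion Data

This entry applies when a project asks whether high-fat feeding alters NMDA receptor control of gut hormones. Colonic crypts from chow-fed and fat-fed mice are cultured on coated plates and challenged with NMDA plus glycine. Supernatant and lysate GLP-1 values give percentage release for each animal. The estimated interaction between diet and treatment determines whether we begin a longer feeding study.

1. Keep 1.2 mM Mg²⁺ in wash and challenge buffers. Omitting it to unblock receptors can rapidly detach crypts, even with calcium present, although GLUTag cells tolerate it.

2. Reduce challenge magnesium only after a complete trial run for both diets, because evidence is limited and no safe level is known. Require attachment, LDH leakage, basal output and forskolin/IBMX responses comparable to 1.2 mM.

3. Count the same fields before and after each assay. Crypt loss inflates percentage release, so unequal shedding could pass for a diet effect and prompt an unnecessary animal study.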